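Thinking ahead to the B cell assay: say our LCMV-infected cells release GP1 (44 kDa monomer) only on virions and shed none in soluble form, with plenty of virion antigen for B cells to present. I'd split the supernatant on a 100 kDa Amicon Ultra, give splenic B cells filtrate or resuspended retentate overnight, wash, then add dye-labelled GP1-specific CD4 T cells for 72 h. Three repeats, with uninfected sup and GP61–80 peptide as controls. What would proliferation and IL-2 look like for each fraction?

A 100 kDa membrane holds back LCMV virions, which are roughly 100 nm across, while letting medium and smaller proteins through. Soluble GP1 could be held back too if it oligomerised or stuck to serum proteins or the membrane, but in your scenario there is none to lose. All the GP1 travels with the virions, so that wouldn't change either fraction.

The retentate should therefore give clear proliferation and IL-2. The B cells will take up virions overnight, process GP1 and display the peptide on MHC II, which survives the wash. By 72 hours you should see several peaks of dye dilution, with IL-2 well above the uninfected control.

The filtrate should look like uninfected supernatant, with mostly undivided T cells and background IL-2. GP61–80 should give a strong response, probably the strongest since it needs no processing, confirming that the B cells can present and the T cells can respond. I'd expect the same pattern in all three repeats, with the activity confined to the retentate.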